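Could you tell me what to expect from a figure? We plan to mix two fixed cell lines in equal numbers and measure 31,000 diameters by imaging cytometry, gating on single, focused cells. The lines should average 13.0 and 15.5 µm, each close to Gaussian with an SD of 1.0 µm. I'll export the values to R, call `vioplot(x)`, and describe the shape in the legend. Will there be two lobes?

Most people would worry about doublets adding a false population, but your single-cell gate deals with those.

Think instead about what a violin's edge is. It is built by replacing every observation with a small mound and adding up the mounds. That makes each group look broader than it is, and groups that were only just distinct can run together. For two equal Gaussian groups of spread σ, with Gaussian smoothing of bandwidth h, two peaks survive only when the gap exceeds 2√(σ² + h²).

With your gap of 2.5 µm and spread of 1.0 µm, h must stay below 0.75 µm. A textbook bandwidth for 31,000 points is comfortably smaller, but the formula doesn't tell you what a particular function does. In practice, default `vioplot` gives one bulge under these conditions, probably from oversmoothing. So expect one lobe, and a temptation to write a legend that misdescribes a two-peaked sample.

Don't write "unimodal" from that bulge, however reassuring the cell count feels. First run `diptest::dip.test(x)` on the full-precision export, since heavy rounding can distort it. At your separation it should reject unimodality, though it becomes borderline by about 2.4 SD. Next, replot with `DataVisualizations::MDplot`, which needs no tuning, and compare that with `geom_violin`. Both should show two lobes, and you should disregard any tiny ripples. Use one of them as the figure, and give the function's name and the dip test result in the legend.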